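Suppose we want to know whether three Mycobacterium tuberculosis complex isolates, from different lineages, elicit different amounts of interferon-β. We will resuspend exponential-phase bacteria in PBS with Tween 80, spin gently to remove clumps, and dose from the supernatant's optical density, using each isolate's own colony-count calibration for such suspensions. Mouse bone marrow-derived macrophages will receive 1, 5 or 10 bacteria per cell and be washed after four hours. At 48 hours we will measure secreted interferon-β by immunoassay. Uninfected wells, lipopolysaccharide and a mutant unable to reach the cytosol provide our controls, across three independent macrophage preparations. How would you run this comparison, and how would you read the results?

My first question is whether equal nominal doses mean equal numbers of live bacteria. Lineages can differ in clumping and in colonies per unit of optical density, so one shared conversion could create an apparent interferon difference. Here, though, each isolate is growing exponentially, is declumped, and has its own calibration for that kind of suspension. I would roughly expect residual errors of tens of percent. With an approximately proportional response, faking a threefold difference would take about a threefold difference in load, which is unlikely from dosing. Uptake could still vary, but the tenfold dose range shows me how much a modest shift could explain.

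I also wonder about macrophage death by 48 hours. An isolate that destroys the monolayer early could yield less interferon despite being a strong stimulus. That would require substantial cell loss, most plausibly at ten bacteria per cell, and the lower doses protect me against misreading it.

I would run the comparison as planned, with all isolates side by side in each macrophage preparation and with matched cell numbers, medium volumes and supernatant handling. I would plate the inocula and a few lysed wells after the four-hour wash to document delivery, and check the monolayers at harvest. Uninfected wells should be near the detection floor, lipopolysaccharide should confirm responsiveness, and the mutant should give little interferon, consistent with induction requiring cytosolic access.

I would then compare dose-response curves within each preparation. A ranking that holds across the measurable doses and all three preparations is a real difference in interferon-β induction, while overlapping curves mean no difference was detected. A downturn confined to the top dose with visible cell loss suggests toxicity. I would attribute the result to these isolates, since one isolate cannot characterize a lineage.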